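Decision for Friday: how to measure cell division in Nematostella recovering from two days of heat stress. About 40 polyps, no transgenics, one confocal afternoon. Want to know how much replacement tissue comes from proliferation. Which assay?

I'd use EdU with a nuclear counterstain. It works by soaking, needs no transgenics, and passes to daughter cells, so you can see how much of the recovered tissue came from cells that replicated their DNA.

Split the polyps into 20 stressed and 20 controls, matched for size and feeding, since feeding strongly drives proliferation. Keep 12 of each in about 10 µM EdU through the first 48 hours of recovery, refreshed daily. Give the other eight a 30 minute pulse of about 300 µM at 24 hours for a snapshot. Try the long exposure on a few spares first if you can, since prolonged EdU can slow division.

Relax them in magnesium chloride, fix in 4% paraformaldehyde, then do the click reaction and add Hoechst. Image one matched region per polyp, allowing about five minutes each, and report the labeled fraction of nuclei per animal. Mount everything beforehand.

The excess over controls estimates the extra proliferation, but calling it replacement requires evidence of loss, so photograph the polyps before heat, after heat and after recovery. If you mainly want to know whether recovery requires division, swap the pulse groups for hydroxyurea groups. Phospho-histone H3 staining is the fallback for animals already fixed, though it only catches cells in mitosis.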